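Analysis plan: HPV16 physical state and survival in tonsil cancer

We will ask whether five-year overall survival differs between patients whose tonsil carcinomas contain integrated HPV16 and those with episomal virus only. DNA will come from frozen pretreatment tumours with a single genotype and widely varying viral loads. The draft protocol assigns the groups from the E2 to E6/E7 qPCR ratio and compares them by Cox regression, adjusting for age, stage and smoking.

Physical state will be assigned from five viral regions, checked against junction sequencing, before any outcomes are examined. E2 alone cannot see breaks elsewhere and misses about a quarter of integrations in cervical brushings. If tonsil tumours behave similarly, the draft's episomal group would contain many integrants, which could blur a survival difference.

We will quantify E1, E2, E4/E5, L2 and L1 with 1–2 kb probe assays jointly spanning that stretch, each with a separate standard curve. Any ratio to E6/E7 below 0.9 will count as integration, provided intact plasmid controls stay above that value. We will not subdivide positives at 0.1, as that boundary may not separate real categories.

The panel's miss rate of under a tenth comes from cervical infections and cannot be presumed for invasive tumours. We will estimate sensitivity and specificity in a sequenced subset containing both positives and negatives. Negatives above roughly 40 copies per cell will also be sequenced, since plentiful episomes can conceal an integrant.

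If agreement is good, the Cox model will use the panel's groups with these corrections. Otherwise we will classify every tumour by sequencing.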